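To identify self-reactive T cell receptors, immunologists feed a self protein to presenting cells and look for a response above that to unfed cells. A genuine receptor can fail, probably because unfed cells already display their own copy.

Similarly, biochemists lock a protein's shape by crosslinking two engineered cysteines. The untreated protein can already act locked, probably because the cysteines bond spontaneously. In both cases, omitting an ingredient fails to remove its effect.

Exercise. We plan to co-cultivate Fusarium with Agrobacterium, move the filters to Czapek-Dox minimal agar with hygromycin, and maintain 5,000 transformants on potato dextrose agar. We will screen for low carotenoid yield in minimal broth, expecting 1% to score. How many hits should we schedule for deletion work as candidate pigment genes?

Solution. Scheduling all fifty assumes that nutrients omitted during selection were unavailable. Yet a need stays hidden whenever something nearby meets it. Like the cells' own protein or the spontaneous bond, untransformed hyphae and bacteria may provide what we withheld. Nutrient-requiring mutants, or auxotrophs, would survive, starve in the screen, and inflate our count of pigment genes.

The feeding is unproven, but this selection can recover strains that barely grow on minimal medium alone, and screening concentrates them. If they form 0.1% of the collection and all score, they make up 10% of hits.

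Fix the number only after testing. Purify each hit from a single spore on rich medium and confirm that it is bacteria-free. Spot equal numbers of washed spores, well apart, on rich, antibiotic-free selection and screening media, including the parent. Score after a week, and set aside strains whose growth and pigment both return with nutrient supplements.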